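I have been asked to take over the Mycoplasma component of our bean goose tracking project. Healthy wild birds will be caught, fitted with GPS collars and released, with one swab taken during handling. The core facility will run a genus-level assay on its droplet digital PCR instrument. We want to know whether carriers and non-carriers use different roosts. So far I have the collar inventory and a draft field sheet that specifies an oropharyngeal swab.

My comparison depends on labelling carriers correctly, and digital PCR can only count DNA that reaches the tube. Goose mycoplasmas favour the cloaca, even in healthy birds that have never been farmed. With oropharyngeal samples, I could put about nine in ten detectable carriers into my non-carrier group. I will change the sheet to specify a synthetic swab, inserted gently 1–2 cm into the vent and rotated against the lining. The evidence is limited and mostly from dead birds, so I will request permission to sample both sites in our first catch.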